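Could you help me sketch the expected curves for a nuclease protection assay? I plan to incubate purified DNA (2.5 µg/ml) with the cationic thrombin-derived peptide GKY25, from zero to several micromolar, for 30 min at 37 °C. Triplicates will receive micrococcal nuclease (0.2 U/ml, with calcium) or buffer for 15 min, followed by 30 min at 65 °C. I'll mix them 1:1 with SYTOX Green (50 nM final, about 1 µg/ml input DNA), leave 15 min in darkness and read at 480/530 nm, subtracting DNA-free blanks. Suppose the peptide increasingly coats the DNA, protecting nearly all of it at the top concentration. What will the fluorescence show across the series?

Fluorescence reports surviving DNA only if that DNA binds SYTOX Green equally well at every peptide concentration. Here the peptide is still present at the reading, and the coating that excludes the nuclease can also exclude a cationic dye by occupying, neutralising and condensing the DNA.

The amounts make this a substantial concern. DNA at 2.5 µg/ml contains roughly 7.5 µM phosphate, and GKY25 carries a net charge of about +3, so charge equivalence falls near 2–3 µM peptide, within the series. SYTOX binds tightly and needs only about one site per 30 base pairs, so partial coating may cost little signal. At the top concentration, however, nearly all the DNA is coated and the peptide outnumbers the dye by tens of times. Twofold dilution preserves the peptide-to-DNA ratio, and heating to 65 °C is unlikely to remove a short peptide that needs no stable fold to bind.

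The buffer-only curve should therefore start high, perhaps hold steady initially, and then fall as coating becomes extensive, even though no DNA has been lost. The nuclease curve should start low, assuming effective digestion, and rise only partway as protection develops, then flatten or turn down. The curves should converge at the top concentration, probably well below the signal from naked, undigested DNA. The exact depth of suppression needs measuring, but comparison with the peptide-free control will probably underestimate protection considerably.

Each digested sample should be divided by its buffer partner at the same peptide concentration. That ratio should approach one, although it becomes unreliable if both readings approach the blank. To obtain a curve that rises to nearly full recovery, stop the nuclease with EGTA or EDTA, since heat alone is unreliable, then release the DNA with proteinase K before adding dye. A flat buffer-only curve will confirm that the release worked.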